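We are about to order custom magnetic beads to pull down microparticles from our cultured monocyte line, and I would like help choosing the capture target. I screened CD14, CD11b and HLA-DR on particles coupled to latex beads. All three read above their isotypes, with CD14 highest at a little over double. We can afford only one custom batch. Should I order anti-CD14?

A quick ranking by isotype ratio could select your stickiest antibody and spend the budget on a target the particles lack. Roughly twofold shifts can arise without antigen, so establish which signals are specific before ordering.

1. For each candidate, find cells verified to lack it, preferably more than one type. Make their microparticles and yours by the same serum-free procedure. This comparison matters most.
2. Check all three antibodies against blocked latex carrying no particles, as experience with blocking varies between labs. Where background lingers, try labeling and washing particles before coupling, with antibody alone processed in parallel. The negative particles must follow whichever order you adopt.
3. Stain equal particle amounts, holding clone, fluorochrome and concentration constant for each marker. Include a known positive.
4. Subtract the matching negative particle signal. Shortlist only markers whose remainder consistently exceeds the variability of the negative preparations.

Confirm your preferred target by immunogold electron microscopy and try a small pull-down first. If none qualifies, postpone the order. The antigens might be present below detection, but this screen would not support buying beads against them.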